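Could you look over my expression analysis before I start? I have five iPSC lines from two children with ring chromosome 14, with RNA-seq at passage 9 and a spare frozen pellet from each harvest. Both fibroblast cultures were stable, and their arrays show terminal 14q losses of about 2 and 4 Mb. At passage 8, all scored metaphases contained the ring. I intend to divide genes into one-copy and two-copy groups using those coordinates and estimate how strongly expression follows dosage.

Array those five pellets before grouping any genes. Rings can break and rearrange in iPSCs despite stable fibroblasts, and banding can miss the changes. Your two-copy group could contain long stretches that are now single-copy.

1. Use a copy-number platform with SNP probes, and compare every line with its donor. One clone cannot vouch for its siblings.
2. Calibrate noise and compression on regions of known dosage, then turn each segment's log2 ratio L into C = 2 × 2^L.
3. Assign genes to your groups only where C fits one or two within noise. For a simple loss, roughly 2 − C of the cells are affected, so 1.7 copies would mean about 30%. Model such segments continuously or omit them, and list gains separately.
4. Look for two copies with loss of heterozygosity throughout chromosome 14. This indicates isodisomy, which restores even the deleted tip. Check for trisomy 12 and 17 as well.
5. Wherever the passage 8 karyotype conflicts with the passage 9 array, follow the array.

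Keep the children's original coordinates for any line whose pellet confirms them.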